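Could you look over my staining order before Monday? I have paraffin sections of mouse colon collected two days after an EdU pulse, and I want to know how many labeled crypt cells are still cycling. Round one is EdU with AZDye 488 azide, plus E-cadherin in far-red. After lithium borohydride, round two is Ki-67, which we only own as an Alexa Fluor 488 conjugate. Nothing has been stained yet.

Reverse the order. Unlike your antibody's dye, clicked AZDye 488 stays bright through repeated borohydride treatments, so nearly every EdU-labeled nucleus would look Ki-67-positive, cycling or not.

Stain and image Ki-67 first. Bleach with 1 mg/mL lithium borohydride for 15 minutes, and reimage to confirm that the green signal has gone. Then click the EdU, since earlier borohydride does not noticeably impair that reaction. Align the rounds on a DNA stain and count the overlap. From the click onward, keep every additional marker out of the green channel.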